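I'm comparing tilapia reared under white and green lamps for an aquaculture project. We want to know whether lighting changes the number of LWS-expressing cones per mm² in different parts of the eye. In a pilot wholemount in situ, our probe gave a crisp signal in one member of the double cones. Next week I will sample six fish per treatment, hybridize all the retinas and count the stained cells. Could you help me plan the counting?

Keep one eye from every fish out of the hybridization. The procedure can lower cone counts unevenly, probably by dislodging cells, and that could imitate or conceal a lighting effect even with crisp staining.

Mark both eyes for orientation. In the probed eye, compare signal with brightfield in intact patches from every region. Do this for both treatments, because lighting may change which cones express LWS.

Fix and flatmount the other eye with its photoreceptors upward. Count double-cone pairs at roughly 200 systematic random sites, aiming for a coefficient of error under 0.1. If nearly all pairs have one LWS member, LWS density equals pairs divided by frame area in mm². Compare treatments using these values.

If only some pairs label, shape alone cannot identify the LWS cells. Map the staining in several fish per treatment and regard those densities as probably low.

How much tilapia retinas lose is uncertain, so calculate stained density over unhybridized pair density by region. Where expression is complete, a ratio under one points to loss or failed staining, though shrinkage may mask either.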